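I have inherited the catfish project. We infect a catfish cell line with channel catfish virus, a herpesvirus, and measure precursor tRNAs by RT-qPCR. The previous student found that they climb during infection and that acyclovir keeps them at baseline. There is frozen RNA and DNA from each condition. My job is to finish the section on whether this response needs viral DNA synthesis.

My first thought was to try a second polymerase inhibitor, but agreement would settle little. Either drug leaves fewer templates, so I would probably be removing much of the viral RNA both times.

What I need is an infection that transcribes strongly without replicating. In HSV-1, an ICP4 mutant does that. I cannot assume that regulation works the same way in this distant relative, so I will ask whether any characterized regulatory mutant exists and measure its behavior myself.

Meanwhile, the freezer samples can show how large the expression gap is. I will confirm stable rRNA, spike equal quantities of total RNA, remove rRNA and sequence. Abundance will be one million times the ratio of viral to spike-in reads. The DNA goes to genome qPCR.

Should a nonreplicating mutant raise precursors, with a northern blot agreeing, I can say that DNA synthesis is dispensable. If I cannot obtain any nonreplicating condition with enough viral RNA, I will write that the response is acyclovir-sensitive and that we could not separate replication from expression level.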